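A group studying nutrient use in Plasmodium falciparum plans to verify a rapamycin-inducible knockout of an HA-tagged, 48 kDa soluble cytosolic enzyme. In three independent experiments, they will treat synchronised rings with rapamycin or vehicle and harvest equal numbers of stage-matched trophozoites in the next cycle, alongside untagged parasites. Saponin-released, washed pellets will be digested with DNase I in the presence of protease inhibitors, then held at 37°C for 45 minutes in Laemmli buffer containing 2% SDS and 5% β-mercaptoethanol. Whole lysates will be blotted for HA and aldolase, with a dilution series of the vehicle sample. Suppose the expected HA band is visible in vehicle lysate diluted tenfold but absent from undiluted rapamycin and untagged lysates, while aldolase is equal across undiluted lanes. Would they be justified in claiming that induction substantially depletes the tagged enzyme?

An empty lane tells me only as much as I know about the blot's sensitivity, and here the dilution series supplies that. If a tenth of the vehicle sample gives a visible band while the full rapamycin sample gives none, the remaining signal is below roughly a tenth of normal. Transfer and detection may vary a little between dilute and concentrated lysates, so I treat that bound as approximate. The blank untagged lane establishes that the band belongs to the tagged protein.

Could the enzyme be present but fail to reach the membrane? The samples are never boiled, but 45 minutes in SDS and reducing agent should readily dissolve a soluble 48 kDa protein. DNase reduces viscosity, and loading whole lysate means that no insoluble fraction is thrown away. Warm incubation can allow some proteolysis, yet inhibitors are present and the vehicle band survives the same treatment. Degradation would have to remove nearly all of this protein only in the rapamycin samples, while sparing aldolase, in three experiments. I see no good reason to expect that.

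Losing a metabolic enzyme might also leave parasites delayed, dying or prone to leaking during saponin release. Harvesting equal numbers of stage-matched trophozoites deals with the developmental explanation. Aldolase is itself soluble and cytosolic, so wholesale leakage or loss of cells should lower it too. Even if its strong signal concealed a modest loading difference, that would hardly account for a tenfold gap between counted samples.

The blot follows the HA epitope, so it cannot exclude an untagged fragment or prove that all enzyme activity has gone. Nor would it show that a later growth defect comes from the knockout rather than from rapamycin itself. Their claim requires neither of those things.

I think they are well justified in saying that induction substantially depletes the tagged enzyme, by about 90% or more in next-cycle trophozoites, and I would ask for no further experiment to support that statement.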